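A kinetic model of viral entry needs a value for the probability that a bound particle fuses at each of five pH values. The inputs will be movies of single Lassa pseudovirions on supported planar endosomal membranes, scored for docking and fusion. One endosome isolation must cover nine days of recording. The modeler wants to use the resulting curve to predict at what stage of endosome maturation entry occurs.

Docking requires only binding sites, whereas fusion also requires a properly assembled bilayer. Thus, expected fusions = docked particles × p(pH) × m, where p is the fusion probability on fresh membranes and m is relative membrane permissiveness.

Freezing endosomes at −80 °C can yield malformed membranes with m near zero and docking intact, making p unrecoverable. Therefore, store them at 4 °C and finish within two weeks, when m should still be roughly 0.75. That value is thinly supported, so check smoothness and compare against a reference pH every session instead of dividing by 0.75.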